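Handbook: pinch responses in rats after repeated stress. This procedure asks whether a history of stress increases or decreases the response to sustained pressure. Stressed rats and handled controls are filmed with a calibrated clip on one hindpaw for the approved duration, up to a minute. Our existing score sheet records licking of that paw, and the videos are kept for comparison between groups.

1. Add shaking time as a main outcome. An animal that shakes hard probably has less opportunity to lick, so our existing sheet could report sensitization as stress-induced analgesia.
2. Continue filming for a fixed period after unclipping, initially five minutes. Persistent licking after controls have settled helps reveal sensitization. Pilot the window to ensure it outlasts control recovery.
3. Include an unstimulated baseline, since stress may itself alter grooming.
4. Log when every shaking and paw-licking episode begins and ends. Report durations and bout counts, because single licks are too quick to count.
5. Judge three prespecified outcomes together: clip-on shaking, clip-on licking and later licking. Increased shaking with lingering licking signals a stronger response despite less clip-on licking. Analgesia requires less responding, no substitute such as escape attempts, and normal open-field movement.
6. Verify the pattern locally, because it rests on limited mouse evidence and may differ in rats. Graph each rat's shaking against its licking, examine the bout sequences, and check the direction with a second sustained stimulus.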